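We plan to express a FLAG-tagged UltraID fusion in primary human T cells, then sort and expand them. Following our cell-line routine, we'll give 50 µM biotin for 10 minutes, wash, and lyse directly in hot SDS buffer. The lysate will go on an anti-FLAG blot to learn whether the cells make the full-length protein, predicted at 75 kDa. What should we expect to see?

Proteolysis during extraction often confuses such blots, but lysis in hot SDS leaves little opportunity for it.

You are carrying a dose over from cells that respond readily, which can leave a less responsive system looking inactive. Indeed, that pulse can give no detectable labeling in expanded primary T cells, possibly because of competition for biotin. Someone mapping neighbors would start at 500 µM for 16 hours in normal medium.

For an inadequate dose to mislead you, though, your signal has to depend on it. Yours comes from an antibody binding FLAG, and the tag is there whether the enzyme has labeled a thousand proteins or none. Your pulse may well achieve nothing, and the answer about size will be the same.

Run the blot as planned. Expect a band near 75 kDa if the fusion is intact, while specific smaller bands would suggest cleavage or truncation.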